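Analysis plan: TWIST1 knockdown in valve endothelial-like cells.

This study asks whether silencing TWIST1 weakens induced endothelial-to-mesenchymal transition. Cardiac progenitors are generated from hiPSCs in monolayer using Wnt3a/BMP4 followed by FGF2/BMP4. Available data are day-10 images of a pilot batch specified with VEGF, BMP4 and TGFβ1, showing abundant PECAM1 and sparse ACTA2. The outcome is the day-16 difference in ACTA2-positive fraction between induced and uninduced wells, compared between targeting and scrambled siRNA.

Eligibility will be decided at day 16. Cultures specified like the pilot can pass initial staining yet become mesenchymal spontaneously, which would understate induction.

New batches will therefore be specified over days 4–10 in E6 with 100 ng/mL VEGF alone. Uninduced wells will continue at that dose, while induced wells switch to 100 ng/mL FGF2 and 50 ng/mL TGFβ1. Knockdown effects will be estimated only where uninduced scrambled wells retain cobblestone morphology, PECAM1 and nuclear NFATC1, without markedly exceeding day-10 mesenchymal transcript levels. Because findings differ across laboratories, stability must be verified for every line.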